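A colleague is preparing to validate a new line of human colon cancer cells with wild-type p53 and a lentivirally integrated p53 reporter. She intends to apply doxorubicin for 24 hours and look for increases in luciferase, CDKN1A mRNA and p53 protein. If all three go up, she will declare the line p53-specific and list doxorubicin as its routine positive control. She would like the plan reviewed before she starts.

All three could rise without showing that the reporter signal needs p53. Doxorubicin destabilizes nucleosomes and activates integrated p53 reporters in cells with no functional p53, though less strongly than aclarubicin does. The blot would show only that p53 accumulates. Nor is the mRNA decisive: CBL0137 induces endogenous targets largely without p53, and doxorubicin could turn out to share that property. The picture is not uniform across laboratories, so she should test her own line. The following comparison works whether the extra signal comes from released polymerase, desilencing of the insert or something else.

1. Make a p53-deficient partner from the reporter line, either by pooling verified knockout clones or by expressing dominant-negative p53. This is the most important change to the plan.
2. Treat both populations side by side for 24 hours with vehicle and a finely spaced doxorubicin series.
3. Include a p53-dependent control, such as etoposide or Zeocin at a starting dose of 500 μg/ml. DNA breaks alone do not give the p53-independent signal. Add 1 μM CBL0137 as a histone-evicting control.
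4. Measure luciferase, CDKN1A and a couple of other target transcripts in both populations, with blank wells to establish background.
5. For each genotype, calculate both treated minus vehicle and treated divided by vehicle. Knockout can cut basal reporter activity more than 500-fold, so similar ratios can conceal very different outputs.
6. Judge each readout separately. If removing p53 abolishes its response to doxorubicin, that response is p53-dependent. If it rises clearly above vehicle and background in deficient cells while the DNA-break control works only in wild-type cells, record a p53-independent component.

She should validate the line on a Zeocin or etoposide response that disappears without p53, and adopt that drug as the routine control. Doxorubicin goes into the protocol only if it passes the same test.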